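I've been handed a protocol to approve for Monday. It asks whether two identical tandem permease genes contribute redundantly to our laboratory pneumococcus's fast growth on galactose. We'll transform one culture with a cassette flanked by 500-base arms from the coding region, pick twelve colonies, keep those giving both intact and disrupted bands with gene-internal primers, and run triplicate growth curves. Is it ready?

What bothers me is that the verification gives the same answer for two different constructions. A check blind to the difference between alternatives can't show that both were obtained, however many samples pass it. Any imbalance travels silently into the conclusion.

Those two bands will appear whichever permease copy holds the cassette. If all twelve clones have lost a copy that contributes little, they'll grow like the parent, and we'll write “redundant” while the copy doing the work sits intact in every tube.

Sequence identity doesn't ensure even recovery. One tandem copy can account for all the knockouts while the likely driver accounts for none. I know of this at only one locus, and its cause is unsettled, but our protocol couldn't detect it, so I'm sending it back with changes.

The twelve colonies must come from independent transformations, to exclude siblings. Each gets two PCRs, sharing a primer beyond the insertion site, with the partner outside the duplication for the first copy and across the junction for the second. We'll confirm that the duplication survives, then group the curves by insertion site. If one group is empty, we'll try a position-specific homology arm for that copy, and meanwhile report normal growth as showing only that the disrupted copy is dispensable in this assay.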